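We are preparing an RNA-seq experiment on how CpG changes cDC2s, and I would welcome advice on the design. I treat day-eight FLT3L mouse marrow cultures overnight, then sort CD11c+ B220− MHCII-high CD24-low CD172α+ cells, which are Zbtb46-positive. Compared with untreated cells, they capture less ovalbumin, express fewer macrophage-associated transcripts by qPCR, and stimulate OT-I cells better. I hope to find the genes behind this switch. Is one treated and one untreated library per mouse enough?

You need separate libraries for subsets within that gate, because a change in its membership could produce all three observations. Untreated, about half may be CD115+ CX3CR1+ precursors with high uptake, macrophage-like transcripts and little priming ability. They express Zbtb46, so your identity check misses them. Overnight CpG depletes them and increases mature cDC2s, which are much better at priming CD8 cells. Pooled libraries would make that turnover look like gene regulation.

I would organise the work as follows.

1. Divide each mouse's culture between CpG and vehicle. Harvest and stain cold to protect the labile CD115 signal, using your current antibodies plus CD115, CX3CR1, CD83 and a dead-cell stain.
2. Pass live singlets through your existing gates. Use fluorescence-minus-one samples to distinguish CD115− CX3CR1− cDC2s from double-positive precursors. This separation matters most.
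3. Sort precursors, CD83− cDC2s and CD83+ cDC2s into different tubes. CD83 alone would pool precursors with immature cells.
4. Tabulate their frequencies in both arms. Do this before ordering libraries, since some fractions may be scarce and the proportions known from one laboratory may not match yours.
5. Compare expression between treatments within each subset, paired by mouse, and present the shift in frequencies as its own result.
6. Remeasure capture by subset, allowing a free detector for fluorescent ovalbumin and incubating for an hour at both 37°C and 4°C.
7. Validate priming by giving cultures a 30-minute pulse of 100 µg/mL ovalbumin, washing and sorting. Titrate each fraction onto 25,000 naive OT-II cells for three to five days, following survival because precursors persist poorly. Repeat your OT-I assay by subset as well.

Differences that remain between matched cDC2 subsets are your best candidates for a CpG response within the cells themselves.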